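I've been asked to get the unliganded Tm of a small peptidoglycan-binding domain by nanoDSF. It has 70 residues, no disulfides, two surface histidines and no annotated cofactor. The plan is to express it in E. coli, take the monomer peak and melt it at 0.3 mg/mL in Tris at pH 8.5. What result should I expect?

I can't get a number from that description, and I notice that "unliganded" only describes what I intend to pipette. A protein meets many things on its way through a purification. If one stays attached to the folded form, unfolding takes more heat, and the curve can still look perfect.

Cell-wall carbohydrate is the passenger that comes to mind, but I shouldn't stop at the natural partner. At pH 8.5 those histidines are free to coordinate metal from salts or glassware. So I expect either the true Tm or something higher, by an unknown amount, which I could mistake for an unusually sturdy fold.

The domain needn't be a metalloprotein for stray zinc to inflate its Tm. I'll wash Chelex in assay buffer until the pH holds, then give half the stock an hour with about 50 mg/mL. Buffer, and any ligand we later test, will be treated separately. After removing the resin, I'll use metal-free plastic, match pH and concentration, and melt both halves in triplicate. If metal is responsible for a drop, 1 mM EDTA should give a similar value. The treated Tm will be my baseline.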